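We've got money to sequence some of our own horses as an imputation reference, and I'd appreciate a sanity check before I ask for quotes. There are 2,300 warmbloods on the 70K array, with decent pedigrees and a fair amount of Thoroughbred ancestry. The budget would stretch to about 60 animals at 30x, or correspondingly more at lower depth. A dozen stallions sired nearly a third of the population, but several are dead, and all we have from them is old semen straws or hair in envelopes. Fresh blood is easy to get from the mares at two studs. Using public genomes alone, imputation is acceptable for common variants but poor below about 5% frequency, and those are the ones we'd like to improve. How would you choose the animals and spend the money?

I'd sequence about 150 horses at 10 to 12x, since rare variant imputation gains more from extra haplotypes than extra depth. Get quotes including library costs.

1. Choose from phased array data, using AlphaSeqOpt or similar, favouring haplotypes poorly covered publicly. Thoroughbreds are already comparatively well represented.
2. Include the dozen stallions, at 20 to 25x if affordable. Old straws usually work with DTT in the lysis, but hair needs roots. Test extractions first, and replace failures with two or three offspring.
3. Fill up with diverse maternal lines, limiting close relatives from the two studs.
4. Jointly call and phase with the public genomes, then check dosage r² below 5% frequency in held-out horses.

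Keep a fifth of the budget for a second batch to fill the gaps.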